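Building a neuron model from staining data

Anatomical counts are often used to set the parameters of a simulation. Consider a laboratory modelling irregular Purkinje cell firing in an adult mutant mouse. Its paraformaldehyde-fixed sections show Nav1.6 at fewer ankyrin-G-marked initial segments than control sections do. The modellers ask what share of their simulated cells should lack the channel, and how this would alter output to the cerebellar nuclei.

The correct share may be close to zero. Segments containing Nav1.6 can look blank after paraformaldehyde fixation or with a weak antibody, sometimes more often in mutants. A model built on those counts could reproduce abnormal firing through a mechanism the animal does not have. Merely scaling channel levels down rests on the same unconfirmed evidence.

The input must therefore be measured again. Animals are perfused with PBS and then a mixture of 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, followed by overnight postfixation. An antibody is selected that labels almost all control segments. Because ankyrin-G is plentiful throughout the granule layer, segments are recognised by the Kv1.2-positive pinceau around them, which must be present in both genotypes. Each animal's positive count is divided by its Kv1.2-identified total. The benefit due to fixation alone is unsettled, but can be tested with antibody and landmark unchanged.

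Only a deficit that survives restaining belongs in the model. Conductances should come from recordings, since sodium current can fall while the positive fraction, mRNA and total protein remain unchanged.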